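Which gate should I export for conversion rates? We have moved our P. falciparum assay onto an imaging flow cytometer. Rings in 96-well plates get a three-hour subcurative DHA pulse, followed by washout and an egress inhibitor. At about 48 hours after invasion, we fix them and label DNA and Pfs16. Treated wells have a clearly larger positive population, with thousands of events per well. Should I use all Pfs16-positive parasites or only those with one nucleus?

Exporting either gate as "conversion" could turn an unchanged rate into apparent induction. DHA-exposed rings can become Pfs16-positive within that cycle without yielding detectably more gametocytes. Stalled asexual parasites may also have one nucleus, and collecting more events only measures the same ambiguous signal more precisely.

Label that export "marker positivity" and split the wells after washout on your next run. Stain one portion as usual. Keep the other in N-acetylglucosamine to block multiplication. With treatment as day 0, measure its parasitaemia on day 1 before egress, then make Giemsa smears on day 4. Count D-shaped and elongated gametocytes per red cell, rejecting ambiguous round cells.

Conversion (%) = 100 × day-4 gametocytaemia / day-1 parasitaemia.

Use each arm's own denominator, show the numerator too, and stick to doses that most parasites survive. A later smear checks for slowed development. If you prefer cytometry, a gexp02 reporter line offers independent confirmation.

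The mismatch has had little replication and its usual size is unknown, so compare DHA-to-vehicle ratios across your readouts. Claim induction only when morphology or the reporter confirms it.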